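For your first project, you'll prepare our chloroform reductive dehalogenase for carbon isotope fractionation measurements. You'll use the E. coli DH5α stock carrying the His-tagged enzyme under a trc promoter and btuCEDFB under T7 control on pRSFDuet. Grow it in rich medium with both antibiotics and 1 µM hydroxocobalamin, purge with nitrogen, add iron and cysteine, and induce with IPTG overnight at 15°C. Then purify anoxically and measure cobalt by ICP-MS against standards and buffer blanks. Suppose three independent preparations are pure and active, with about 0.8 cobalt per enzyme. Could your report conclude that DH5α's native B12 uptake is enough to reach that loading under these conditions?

The argument for native uptake is that DH5α lacks T7 RNA polymerase. IPTG will induce the enzyme from trc, which the host polymerase reads, but will not activate the T7 promoter ahead of btuCEDFB. I need both the cobalt measurement and that assumed silence to hold.

The cobalt looks reasonably secure. A His tag can bind stray metal, but cobalt was supplied as cobalamin, the preparations are pure, and activity requires a corrinoid. With standards, blanks and three preparations agreeing, substantial cofactor loading is the natural reading. Supply is ample too, since a litre contains 1,000 nmol of cobalamin and a milligram of a roughly 50 kDa enzyme needs only 20 nmol.

To reach the enzyme, though, that cobalamin crosses the outer membrane through BtuB, binds BtuF and enters through BtuCD. These cells have two possible sources of each protein, the chromosome and the plasmid. Lacking T7 polymerase doesn't prevent host polymerase from transcribing the insert through cryptic promoters or readthrough from elsewhere on the vector. pRSFDuet has a very high copy number, and selection keeps it present. Native Btu proteins are scarce, and chromosomal btuB is repressed by its riboswitch when cobalamin accumulates, so even weak transcription per plasmid could add materially to transport capacity. I don't know that it does in this construct, but ICP-MS cannot tell me which transporter admitted the cobalt.

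Native uptake may well suffice overnight at 1 µM, and the uncertainty doesn't affect using the enzyme for isotope fractionation. Still, there is a real risk of crediting the chromosome with uptake that the plasmid supplied. I would report about 0.8 cobalt per enzyme in DH5α carrying the btu plasmid without T7 polymerase, and claim native sufficiency only if otherwise identical preparations with empty pRSFDuet reach comparable loading.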